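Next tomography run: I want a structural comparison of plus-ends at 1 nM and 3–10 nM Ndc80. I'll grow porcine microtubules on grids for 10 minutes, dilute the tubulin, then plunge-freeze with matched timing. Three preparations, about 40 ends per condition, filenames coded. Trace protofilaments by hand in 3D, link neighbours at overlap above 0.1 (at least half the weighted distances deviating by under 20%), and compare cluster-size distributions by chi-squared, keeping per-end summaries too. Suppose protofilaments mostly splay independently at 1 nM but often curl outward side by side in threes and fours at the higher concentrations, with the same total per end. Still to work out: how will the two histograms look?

I'll follow a protofilament from the grid to its bin. First its microtubule has to survive dilution. At 1 nM Ndc80, more may shorten away, leaving me a selected set of ends. If clustering protects ends, though, those survivors would be unusually clustered, which would narrow the difference. To erase it, they would have to be about as bundled as the high-concentration ends, and I'm supposing that they mostly splay.

Next I trace it and link it to its neighbours, and here the 0.1 cutoff is my choice. A looser cutoff joins chance neighbours, while a stricter one breaks real bundles. For that to decide the outcome, side-by-side curls and independently splaying ones would need largely similar overlap scores. Their geometry should separate them over a reasonable range, and the same rule applies to coded files from both conditions. I'd expect nearby cutoffs to move bar heights while preserving the ordering, which is easy to confirm from the same traces.

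Finally I count clusters, and a bundle of four uses four protofilaments but contributes only one entry. As a rough illustration with 13 per end, nine singles and two pairs give 11 entries, whereas four singles, a pair, a triplet and a quartet give seven. Across 40 ends, that is about 440 versus 280 entries from identical protofilament totals. Singles still make up 57% of the second histogram, even though most protofilaments are bundled.

So I expect the 1 nM histogram to peak sharply at one, with some pairs and very little beyond. At 3–10 nM, I expect fewer singles, a clear shoulder or second bump at three to four, and fewer clusters overall, although size one may remain the tallest bar. Plotting the fraction of protofilaments in each size class will show the shift most clearly, and the per-end summaries should show larger mean clusters.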